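Dear student,

Staining for S100B is meant to count astrocytes in mouse brain. It serves well at the midline of the corpus callosum, but many astrocytes further out lack the protein and go uncounted.

An antibody catalogued against a shared domain of the fly protein Mmp1 similarly misses one splice form, probably because it binds a variable stretch just beyond that domain. Each reagent's reputation is broader than its reach.

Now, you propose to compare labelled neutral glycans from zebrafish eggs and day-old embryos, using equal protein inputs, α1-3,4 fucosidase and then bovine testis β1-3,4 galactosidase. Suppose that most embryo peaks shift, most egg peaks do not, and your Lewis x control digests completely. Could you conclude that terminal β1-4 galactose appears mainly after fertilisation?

Your enzyme's name is the catalogue label, and your two stages are the two brain regions, where coverage may differ. If eggs hold more of an unrecognised form, you would mistake a change of form for new galactose.

Eggs can indeed carry Galβ1-4Gal, which resists this galactosidase and protects the antenna's fucose as well. Your control lacks that cap and says nothing about it. Please run both stages by LC-MS, seeking hexoses beyond three core mannoses and one galactose per antenna. Take candidates through MS/MS and comparison with authentic standards. Until then, call the stationary peaks "resistant, unresolved", and claim only that the stages differ in digestibility.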